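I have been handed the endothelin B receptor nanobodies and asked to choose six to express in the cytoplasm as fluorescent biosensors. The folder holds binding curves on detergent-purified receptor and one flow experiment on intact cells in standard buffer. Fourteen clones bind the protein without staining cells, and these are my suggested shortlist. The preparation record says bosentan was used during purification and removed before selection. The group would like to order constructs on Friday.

My sensors need cytoplasmic epitopes, and this shortlist doesn't establish any. An extracellular nanobody that touches both receptor and drug could also fail that stain. Removing bosentan doesn't exclude this. Some might have lingered, or empty receptor might adopt a different shape in detergent, though neither explanation is proven. If I order now, I could build sensors whose epitopes lie across the membrane from them.

I need to restain the whole collection first.

1. I'll set up vehicle, bosentan, any ligand used during expression, an agonist, and two more antagonists differing in size and substituents. If wells run short, vehicle and bosentan stay. An analog won't do, since one changed group can abolish binding.
2. I'll preincubate cells for 30 minutes at 4°C, starting at 10 µM ligand. Occupancy is L/(L + Kd), where L is the concentration after dilution. At 5 µM, reaching 99% requires a Kd of about 50 nM or less, so bosentan may need more.
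3. I'll add an equal volume of nanobody, giving 250 nM, and leave it for an hour.
4. I'll keep ligand saturating in the washes, secondary stain, and acquisition buffer, or dependent clones could fall off before measurement.
5. I'll gate on a separate surface tag and provisionally call hits at fivefold over ligand-matched, receptor-negative cells.
6. I'll sort hits into ligand-independent, ligand-blocked, and ligand-dependent groups. All three are out of the sensor project.
7. I'll leave the rest unassigned until they show receptor-specific staining in permeabilized cells. My six must come from those that do.

Dependent clones are worth passing on as possible allosteric modulators. I'd confirm them by titration with and without drug, then titrate the partner antagonist against fixed agonist with and without nanobody. I'd also measure radioligand dissociation, which can slow without an obvious signaling change.

The evidence for this behavior is limited, and all fourteen may really be intracellular, especially if selection never favored the outer face. I can check before Friday.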